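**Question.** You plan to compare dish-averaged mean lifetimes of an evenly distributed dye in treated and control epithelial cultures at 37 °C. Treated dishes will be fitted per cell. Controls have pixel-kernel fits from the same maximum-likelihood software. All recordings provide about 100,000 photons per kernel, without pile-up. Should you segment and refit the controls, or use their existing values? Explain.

**Model answer.** The groups are analysed differently, and uncertainty calculated within each method omits any offset between them. In dim retinal recordings, pooling by cell can lengthen mean lifetimes, possibly because sparse kernels miss the slow tail. That would masquerade as a treatment effect. Evidence across laboratories is mixed, so people with dim data should measure the offset using their own estimator.

In cultured cells, however, the kernel bias is a low-count effect, and the methods converge when photons are plentiful. With 100,000 per kernel, the tail is already well sampled, and pooling has little to recover.

Use the existing control values and compare mean lifetimes, treating dishes as replicates. Phasor coordinates would be preferable to fit components for comparing dim individual cells, but these bright dish averages can be compared as they stand.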